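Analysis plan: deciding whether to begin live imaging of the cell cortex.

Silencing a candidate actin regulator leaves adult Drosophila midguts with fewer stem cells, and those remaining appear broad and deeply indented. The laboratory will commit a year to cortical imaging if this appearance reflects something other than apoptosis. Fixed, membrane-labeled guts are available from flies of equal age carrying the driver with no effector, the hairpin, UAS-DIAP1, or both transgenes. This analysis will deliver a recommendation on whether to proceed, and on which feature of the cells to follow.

Two of the four groups express DIAP1, which can enlarge intestinal stem cells in its own right. Because indentation tends to increase with area in all genotypes, broad, indented cells in the double-transgene group would not by themselves justify the project. The decision will rest on comparisons with DIAP1 alone, made at comparable areas for shape. These effects have little independent confirmation and will be estimated here.

**Validation and measurement.** Reduced stem cell loss will serve as evidence of DIAP1 activity. Every cell will be assigned an area, a form factor (4π × area/perimeter²) and an aspect ratio (major/minor axis). The last helps distinguish elongation from indentation.

**Size.** Full area distributions will be examined before shape. Enlargement will count as apoptosis-independent only to the extent that the double-transgene group surpasses DIAP1 alone. Comparable enlargement will be recorded as unresolved.

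**Shape.** Scatterplots and Spearman correlations will relate form factor to area within each genotype. Unless the distributions coincide or no relationship appears, testing will be confined to a common area range chosen from these data. Size balance and cell numbers within it will be reported.

**Tests.** Mann–Whitney tests on gut medians will contrast the double-transgene group with DIAP1 alone (persistence) and with the hairpin alone (rescue). A supporting model, `form_factor ~ knockdown * DIAP1 * log(area) + (1|gut)`, will be evaluated at shared areas. It allows silencing to steepen the dependence on size, which subtracting a control mean would miss.

**Sensitivity.** Alternative cutoffs will be tried. Unrestricted results will also be presented, since matching may remove a real effect on growth.

**Decision.** Imaging of shape will be recommended if size-matched silenced cells are comparably indented with and without DIAP1, and more indented than DIAP1-only cells, across cutoffs. Growth will be followed only if it meets the size criterion above. Any recommendation will state that other modes of cell death have not been ruled out.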